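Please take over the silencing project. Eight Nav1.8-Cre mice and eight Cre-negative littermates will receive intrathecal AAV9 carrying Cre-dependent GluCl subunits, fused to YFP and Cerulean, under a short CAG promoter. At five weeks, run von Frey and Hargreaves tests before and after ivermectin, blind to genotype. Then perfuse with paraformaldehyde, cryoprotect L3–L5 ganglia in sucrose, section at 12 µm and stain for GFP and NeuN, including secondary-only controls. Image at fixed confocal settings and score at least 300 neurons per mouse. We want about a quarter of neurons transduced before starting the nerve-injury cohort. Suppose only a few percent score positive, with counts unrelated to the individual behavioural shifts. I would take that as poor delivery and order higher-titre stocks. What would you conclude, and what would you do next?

A low count would tell us that few cell bodies contain detectable fluorescent protein, which is several steps removed from delivery. Poor delivery is plausible, since intrathecal injections can miss or leak, although higher titre would not fix misplaced injections. Slow expression is unlikely at five weeks. Cre restriction lowers the ceiling, but Nav1.8 lineage neurons make up most of the ganglion, so it cannot explain a few percent.

Detection worries me more. These fluorophores are fused to membrane channels, which may be sparse in the soma, spread thinly over its surface or exported along axons. A modest number of open chloride channels could reduce excitability while remaining hard to see against ganglion autofluorescence. Antibody staining helps, but secondary-only sections and Cre-negative mice establish background, and fixed settings provide consistency. None shows that a weakly expressing neuron would score positive. The GFP antibody also recognises both YFP and Cerulean, so it cannot identify cells with both subunits, which a functional channel needs.

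The missing correlation does not settle this. With eight Cre-positive mice, counts crowded near zero and noisy withdrawal measurements, little relationship would be expected under either explanation. The group comparison is more useful. An ivermectin shift confined to Cre-positive mice would suggest functional expression that the stain underestimates, whereas similar shifts in both genotypes would suggest an effect of ivermectin itself. No shift would leave the question open.

I would conclude that transduction remains unmeasured, with a real risk that staining has undercounted it. I am confident the counts alone cannot establish poor delivery, though unsure which explanation will win. Before ordering virus or starting the injury cohort, I would run sensitive in situ hybridisation for both subunit transcripts on spare sections, using Cre-negative ganglia to control for signal from unrecombined vector. If roughly a quarter of neurons express both, keep the stocks. If transcripts are also scarce, revisiting delivery and titre becomes justified.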